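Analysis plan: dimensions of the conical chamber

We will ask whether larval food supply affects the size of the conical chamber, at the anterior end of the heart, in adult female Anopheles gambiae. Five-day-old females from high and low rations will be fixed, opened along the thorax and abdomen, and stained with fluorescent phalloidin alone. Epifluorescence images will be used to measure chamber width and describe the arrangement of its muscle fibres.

Dissection in this region is a concern when the aim is to count haemocytes labelled with CM-DiI. It can lower the count in the first abdominal segment, very likely because injured flight muscle absorbs that dye and obscures cells close by. Such counts are made through the dorsal cuticle before the body is opened.

Our specimens receive only phalloidin, and our outcomes concern muscle. There is no CM-DiI for damaged tissue to absorb and no haemocyte count to be reduced, whether by concealment or by displacement. Dissection also gives the stain access to the chamber and exposes it for measurement.

The work will proceed as follows.

1. We will code the specimens so that the person preparing and measuring them does not know the ration.
2. We will fix both groups under identical conditions, open them from the ventral side, and remove the organs covering the heart while preserving its dorsal attachments.
3. We will permeabilise the tissue, stain it with phalloidin and wash it, processing both rations together in each batch.
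4. We will mount every preparation in the same orientation, supporting the coverslip so that it does not flatten the chamber.
5. We will acquire calibrated images at one magnification, measure the chamber at its widest point, and describe fibre arrangement using criteria set beforehand.
6. We will exclude chambers that are torn or folded, making that decision before decoding and reporting exclusions for each group.
7. We will estimate the difference in width between rations with a confidence interval, using one measurement per female and accounting for rearing tray and staining batch.

No preliminary imaging of unopened females is needed. We will use the standard dissected preparation throughout.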